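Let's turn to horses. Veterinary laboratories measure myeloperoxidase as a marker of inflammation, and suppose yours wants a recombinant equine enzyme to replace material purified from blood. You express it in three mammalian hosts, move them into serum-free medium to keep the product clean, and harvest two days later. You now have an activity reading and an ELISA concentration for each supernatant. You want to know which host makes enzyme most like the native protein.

Before you divide one number by the other, consider where that protein has spent the last two days. Cells release hydrogen peroxide, and medium makes more under light. Peroxide kills MPO for good, yet the antibody goes on recognizing it. Because the toll differs among hosts, your best producer can finish last. Removing serum probably made matters worse.

So here is the thing to remember: put catalase in the culture while the enzyme is being secreted. By harvest, the harm is done.

Go back to complete medium and keep the light off it. Begin near 0.5 µM catalase, which cells tolerate, and vary the amount in each host until specific activity stops climbing. Adopt one concentration that suffices for all three. The evidence covers only a handful of lines, so check your horse enzyme against cultures given no catalase. Untransfected cells given catalase provide your blank.

Change to fresh catalase medium every 24 hours, and combine the harvests in the same way for each host. As you collect, add 50 nM catalase and 1 mM PMSF, spin, and freeze at −80°C.

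Is the enzyme too dilute? Mix about 7 mL with an equal volume of catalase-containing buffer at pH 7.3, and bind it to 50 µL of SP-Sepharose. Wash at 200 mM NaCl, elute at 1 M, and dialyze.

Now your protector becomes a nuisance, because the TMB assay needs peroxide. Coat high-binding wells with 2 µg/mL of a polyclonal antibody that recognizes equine MPO, let the enzyme bind, and rinse away catalase and serum. Develop for 30–45 minutes. Use other wells for the ELISA, as this chemistry can damage antigen.

Finally, let your native enzyme calibrate both measurements, starting with roughly 4–250 ng/mL for activity and 0.5–30 ng/mL for ELISA. Active divided by total, times 100, gives relative specific activity. Look for protected values near 100%, and suspect the protein itself only when more catalase cannot close the gap.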